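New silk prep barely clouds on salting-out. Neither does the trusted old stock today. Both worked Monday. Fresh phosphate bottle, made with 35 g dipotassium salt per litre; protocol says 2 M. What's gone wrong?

Your phosphate is ten times too dilute. Anhydrous dipotassium phosphate is 174.2 g/mol, so 35 g per litre gives 0.2 M, and 2 M needs 348 g. It looks like a slipped decimal. That is too weak to salt out silk efficiently, which explains why both stocks failed together, and your protein is very probably fine.

To remake 100 ml:

- Weigh 34.8 g of the anhydrous salt, or 45.6 g if the label says trihydrate.
- Add it gradually to about 70 ml of stirred water, and let it return to room temperature.
- Adjust the pH as your protocol specifies, then make up to 100 ml. The dipotassium salt alone gives about pH 9 or above. If you need pH 8, phosphoric acid will do, though it adds a little phosphate, so match how the previous bottle was made.

Try a small aliquot of the old stock first. It should cloud as it did on Monday, and then you can go ahead with the new prep. If it doesn't, check the pH and the ratio of phosphate to protein.

If you kept today's mixtures, you can probably recover the protein by adding an equal volume of the correct buffer, giving about 1.1 M phosphate. Sizes may differ, so keep those particles out of comparisons. Relabel the weak bottle before anyone else uses it.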